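**Barium chloride depletes satellite cells early**

In mouse tibialis anterior, injecting 50 µL of 1.2% barium chloride leaves far fewer detectable satellite cells at 18 hours than injecting 10 µL. Even 10 µL roughly halves the count. Proliferation is similar between the two volumes by day four, so a muscle that regenerates well can hide the early loss. If you inject 50 µL for complete coverage and then study activation, you are measuring a heavily depleted population. Practical experience also suggests that the larger injection delays division.

The missing cells have likely died, although counts based on the marker Pax7 would also miss living cells that lose it. Fluid volume is a possible cause of the extra loss, but so is dose, because 50 µL delivers five times as much barium.

**Use 10 µL for early measurements**

When you need satellite cells within about a day of injury, inject each muscle with 10 µL of 1.2% barium chloride in sterile demineralised water. This reduces both volume and dose, and retains more cells whichever is responsible.

The cost is that a small injection can leave uninjured patches, whose cells raise the count but may not be activated. Examine sections at several levels, and score damaged and spared regions separately. If coverage is poor, try improving needle placement before increasing volume.

Include uninjured controls and report absolute counts alongside percentages. Even with 10 µL, activation timing describes only the remaining cells.

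**Checking other muscles, ages or concentrations**

If your muscle, mouse age or concentration differs, compare your usual injection with a smaller one and uninjured controls at your early endpoint. Count Pax7-positive cells per fibre within damaged regions, because spared patches would favour the smaller injection. If the larger leaves fewer, use the smaller, provided it injures enough muscle. If they match, choose the more uniform injury, but compare with uninjured counts, because both may be depleted. This check detects loss without identifying its cause.

**When 50 µL is appropriate**

The effect is established at 18 hours in young adult mouse tibialis anterior, and its size varies with operator and delivery. Do not assume it has gone by day two. Larger cardiotoxin injections also increase early loss.

For the fraction of cells cycling at day four, or one-month regeneration studies needing widespread fibre damage, 50 µL remains reasonable. For early satellite cell measurements, use 10 µL.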